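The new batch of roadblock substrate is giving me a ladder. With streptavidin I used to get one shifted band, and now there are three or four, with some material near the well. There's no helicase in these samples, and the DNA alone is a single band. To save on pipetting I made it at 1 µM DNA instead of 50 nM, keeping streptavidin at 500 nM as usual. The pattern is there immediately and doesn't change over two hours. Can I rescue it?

Probably not by simply adding more streptavidin, so I'd remake it. The ladder is almost certainly one, two, three and four DNAs bound to each tetramer. You went from ten tetramers per DNA to one for every two DNAs, so they now have to share. Biotin dissociates too slowly for the mixture to sort itself out. The material near the well may be larger networks, particularly if your DNA carries more than one biotin.

Either return to 50 nM DNA with 500 nM streptavidin, or use 10 µM tetramer for 1 µM DNA. Add the DNA gradually to the streptavidin while mixing, so that the protein is always in excess, and leave it for 15 minutes. Try a few microlitres first and run it beside the bad batch. A single shifted band confirms the diagnosis. If you need concentrated stocks routinely, monovalent streptavidin avoids the problem.

If the DNA is precious, heat the batch to 95°C for five to ten minutes with about 0.1% SDS and 1 mM free biotin, then extract with phenol and chloroform and ethanol precipitate. Reanneal and gel purify it, which also removes leftover biotin that would block rebinding, and expect some loss. Avoid using the batch as it is, because the linked DNAs could behave differently with the helicase and make the product bands hard to assign.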